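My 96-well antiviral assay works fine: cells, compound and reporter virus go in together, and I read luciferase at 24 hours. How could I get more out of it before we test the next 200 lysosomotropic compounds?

I would add a parallel plate dosed after entry, as the reporter signal starts climbing in a single-cycle time course. Losing potency on late addition points to entry. Include apparently inactive compounds too, since a weak base can do little when present throughout yet inhibit when added mid-replication. How often this happens is unknown, so try several addition times in your pilot.

Multiplex a fluorescent viability readout such as CellTiter-Fluor before the luciferase, and run eight threefold dilutions from 30 µM to get selectivity as well as potency. Include vehicle, uninfected and 100 nM bafilomycin wells on each plate, aiming for a Z′ above 0.5.

Counterscreen hits on cells expressing the same luciferase, and check for phospholipidosis, which often accompanies nonspecific antiviral activity in this class. Confirm the best by infectious yield.

Keep the medium at pH 7.4 with HEPES, since small shifts change weak base uptake, and pilot everything on ten compounds first.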